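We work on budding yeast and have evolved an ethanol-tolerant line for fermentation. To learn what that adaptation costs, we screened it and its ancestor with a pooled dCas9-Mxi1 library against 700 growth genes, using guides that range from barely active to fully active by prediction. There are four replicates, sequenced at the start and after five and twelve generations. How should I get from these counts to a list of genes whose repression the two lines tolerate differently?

Plan on two scores per gene, and accept a hit from either. The area between fitness curves finds differences spread over many guide strengths. If slight repression already hurts the ancestor badly, though, most guides push both lines to the floor, and extra sensitivity shows only with the weakest ones. A gap of one log2 unit over a tenth of the range averages just 0.1.

1. Calculate log2 fold changes relative to non-targeting guides at twelve generations in both lines. Scale predicted strength s from 0 to 1.

2. Fit f(s) = B/(1 + exp(−H(s − M))) for each gene and line, where B is the plateau, H the steepness and M the midpoint. Permit negative M and leave f(0) free, since guides predicted to be inactive can still repress. Retain flat, heavily depleted curves.

3. Average f_evolved(s) − f_ancestor(s) over s to get the area score.

4. Calculate f_evolved(0) − f_ancestor(0) for every gene. Where guides near zero are lacking, use the lowest strength covered in both lines. For either score, negative means the evolved line suffers more.

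5. Get 95% intervals from a paired bootstrap that includes replicate variation. A gene is a candidate if either interval excludes zero. Control false discoveries across both sets of tests together.

6. Report the union, with direction and detecting score. Do not filter it by area, which would discard the very genes you have recovered.

7. Plot each measure in one line against the other. Judge hits against any global shift, bearing in mind that removing it may erase real shared effects.

8. Check that each weak-end hit rests on several agreeing guides with counts above the detection limit. If even those saturate in both lines, use generation five or mark the gene unresolved.

Evidence on how much the second score adds is thin, so retest important hits with individual weak, strong and non-targeting guides. The weak guide should separate the lines, while the strong one impairs both.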